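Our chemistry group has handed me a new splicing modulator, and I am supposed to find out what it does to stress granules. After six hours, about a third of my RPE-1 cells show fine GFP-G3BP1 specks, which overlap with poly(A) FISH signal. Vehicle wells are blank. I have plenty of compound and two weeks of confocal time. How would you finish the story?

Leave the direction of the effect open. A compound can produce G3BP1 specks that are not stress granules, and blank controls cannot reveal the suppression that splicing inhibitors cause.

Spend the first week on identity, with arsenite granules alongside. Check eIF3b, eIF4B and RPS6 individually by line profile. Test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), and measure the phosphorylated fraction of eIF2α. If the specks lack the markers, survive both drugs and form without added phosphorylation, report them as stress-like granules. No single test decides this.

Spend the second week on the decisive experiment. Pretreat with vehicle or compound for several durations, then give half the wells 0.25 mM arsenite for the last 30 minutes. Measure the percentage of positive cells and granule area, nesting areas within experiments. Granules may shrink before they disappear. Titrate, because this expectation rests largely on one cancer line.

If assembly falls, follow up with isoginkgetin, SF3B1 knockdown and thapsigargin as another stressor. Then check that arsenite still triggers eIF2α phosphorylation, cytoplasmic mRNA drops and washout restores granules. Use ethynyluridine to check transcription, since blocking it also suppresses assembly.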